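Anyone sampling dissected fly brains after an hour in high potassium might decide that it barely switches on activity genes. An hour suits stimulation by light or heat, but potassium, for unknown reasons, needs about ninety minutes.

Likewise, brain slices from old rats seem poor at weakening their synapses four hours after cutting, yet nearly match younger adults by six. In both cases, a schedule that fits the quick responder makes lateness look like inability.

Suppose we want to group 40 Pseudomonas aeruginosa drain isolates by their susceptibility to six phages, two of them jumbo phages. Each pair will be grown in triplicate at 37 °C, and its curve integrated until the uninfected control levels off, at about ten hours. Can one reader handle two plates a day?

That timetable depends on stopping when fast killers have finished, so anything slower will be recorded as having done nothing. The control's plateau is our one-hour harvest. Isolates that succumb afterwards would be called resistant and grouped with those that really are.

Some phages, including certain jumbo phages of this species, lyse cultures only after the control reaches stationary phase. Book one plate a day. Read every 15 minutes, integrate from 0 to 24 hours, and call an isolate susceptible when its infected area is below 0.8 of its control's, provided that this lies outside control variation. Report speed separately, as the time when the cumulative ratio first drops below 0.8.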